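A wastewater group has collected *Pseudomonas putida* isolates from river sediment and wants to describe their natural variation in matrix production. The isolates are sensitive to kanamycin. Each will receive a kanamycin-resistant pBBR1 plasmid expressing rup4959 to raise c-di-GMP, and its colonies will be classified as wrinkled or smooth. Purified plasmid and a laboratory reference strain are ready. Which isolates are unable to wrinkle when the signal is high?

Start with what produces a wrinkle. The plasmid must supply active cyclase, and the host must answer the signal by making matrix. A smooth colony can result from failure of either requirement, but only failure of the host tells us about natural variation.

Selection cannot separate these cases, because it tests only the resistance marker. Colony PCR tests only a short stretch of DNA. Both can pass a plasmid that has lost cyclase activity.

It follows that delivery should protect the whole plasmid. Electroporation has been reported to rearrange these constructs while conjugation left them intact, so choose triparental mating. That evidence is qualitative and comes from a single laboratory, and the risk in river isolates is unknown.

Mating requires contact among three partners. Grow the isolate at 30°C and the *E. coli* donor and pRK600 helper at 37°C overnight, each with any necessary antibiotics. Pool 0.75 mL of each, spin, wash, and take up in 50 µL LB. Leave this overnight at 30°C on a 0.45 µm filter on plain LB agar. Include the reference strain and empty vector.

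Only recipients with plasmid should survive next. Suspend the cells in 10 mL M9 and spread dilutions on LB containing 25 µg/mL kanamycin and 100 µg/mL nitrofurantoin. Confirm that each isolate tolerates nitrofurantoin and that no parent grows on the combination. Chloramphenicol would spare the helper.

Because one background can yield several forms, streak 50 or more exconjugants on selective LB. Because wrinkles appear late, inspect them under a stereomicroscope after 48 hours at 30°C. Count and keep each form.

Finally, a host property should survive a change of plasmid. For smooth isolates, compare the recovered plasmid with the stock by sequencing. Grow without kanamycin, confirm loss in sensitive colonies by extraction, remate, and score 50 more. Uniform wrinkling implicates the old plasmid, while continued smoothness implicates the host. Blaming a particular gene additionally requires complementation.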